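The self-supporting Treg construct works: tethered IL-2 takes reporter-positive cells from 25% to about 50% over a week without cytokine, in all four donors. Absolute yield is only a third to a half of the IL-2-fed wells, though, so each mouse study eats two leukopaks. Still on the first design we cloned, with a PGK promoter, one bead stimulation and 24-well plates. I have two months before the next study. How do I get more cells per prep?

I'd expand with IL-2, add a second stimulation and test a stronger promoter alongside. The cells need to support themselves in the mouse, but they don't have to during production.

In order of priority:

- Feed and restimulate. Use 300 IU/mL IL-2, add fresh beads at 1:1 around day 9 and harvest around day 14, which often gives severalfold more cells. Feeding removes the selection for your construct, so enrich on the reporter before restimulating.
- Give them room. Keep cells near 0.5 million per mL, feed every two days and move to flasks or a G-Rex once they're expanding.
- Raise transduction. Three quarters of your starting cells lack the construct. Titrate concentrated virus 24 to 48 hours after activation, with RetroNectin and a spin at 1,000 g for 60 to 90 minutes.
- Compare PGK with EF1a and MND. PGK is modest in T cells, so your first design may simply supply too little signal. If expression rises but pSTAT5 doesn't, try two other linker lengths. If the IL-2 is fused to its receptor, include a weaker variant in that round, since tight binding may shorten the receptor's life.

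To find the bottleneck, wash out cytokine overnight and measure pSTAT5 in reporter-positive cells with and without a 15-minute IL-2 pulse. A large gap favors rebuilding, while a small one points to culture conditions. Also check whether your yield figure counts all cells. If so, half as many cells at twice the positivity is the same engineered yield, and transduction and restimulation will gain you more than feeding.

Spend weeks 1 to 3 cloning and testing the culture changes, weeks 4 and 5 comparing promoters in two donors, and the remainder on production. Choose by reporter-positive, FOXP3-positive cells per starting Treg. Confirm Helios, suppression and survival without IL-2, since extra expansion can favor contaminating conventional cells. Sorting CD45RA-positive Tregs helps if purity slips.

If the new vectors run late, use the PGK version with feeding and restimulation, and freeze any surplus for the next study.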